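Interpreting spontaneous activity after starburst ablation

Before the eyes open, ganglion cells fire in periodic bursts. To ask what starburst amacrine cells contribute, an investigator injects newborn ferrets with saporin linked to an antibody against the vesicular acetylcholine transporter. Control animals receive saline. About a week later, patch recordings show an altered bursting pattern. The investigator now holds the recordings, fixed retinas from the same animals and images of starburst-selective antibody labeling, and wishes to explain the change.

Such recordings arise from whatever circuit survives the injection. Survival depends on which living cells internalize the conjugate and how vulnerable they are, and labeling of fixed tissue measures neither property. Horizontal cells, which lie well away from the starburst cells, can suffer a loss as severe as the target's. Because most ganglion cells may remain and photoreceptors may appear normal, the customary inspection of the target and its neighbors can overlook the greatest unintended damage.

The remedy is to examine the full retinal depth. Begin with vertical sections from the recording age, taken at the same eccentricity in both groups. Use ChAT for starburst cells, and give next priority to a marker that includes horizontal cells. In ferret, calretinin reveals the A and B types along with some ganglion cells, while calbindin reveals the A type and some amacrine cells. Use Brn3a as the third stain, and measure thickness from a DAPI counterstain.

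Next, assign labeled cells to classes by depth and morphology, looking for horizontal cells at the outermost edge of the inner nuclear layer. Never pool classes, because a sparse population can vanish with little effect on the total. Express counts as cells per millimeter, with each animal as one replicate, and calculate:

Fractional loss = 1 − (treated density / control density)

Judge every loss against that of the starburst cells, remembering that small groups can leave a real deficit statistically nonsignificant. Verify an unexpected deficit with a second marker, since living cells can stop expressing the first.

Finally, limit the claim. When another class is substantially reduced, or horizontal cells go uncounted, altered bursting is an effect of the treatment, and the starburst share awaits an independent, more selective manipulation. Horizontal cell loss is only sparsely documented, and its effect on bursting is unestablished. Each new conjugate, age or species therefore needs its own survey.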